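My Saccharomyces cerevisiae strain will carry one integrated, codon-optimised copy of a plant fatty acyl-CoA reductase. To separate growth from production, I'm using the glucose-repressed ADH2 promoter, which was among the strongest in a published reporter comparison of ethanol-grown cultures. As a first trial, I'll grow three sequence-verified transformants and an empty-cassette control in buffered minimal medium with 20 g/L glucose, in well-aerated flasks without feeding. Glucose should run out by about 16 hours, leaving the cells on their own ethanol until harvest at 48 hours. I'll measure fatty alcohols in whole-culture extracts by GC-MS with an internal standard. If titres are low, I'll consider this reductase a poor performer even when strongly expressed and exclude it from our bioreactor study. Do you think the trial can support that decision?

The proposed decision requires a low titre to mean that abundant reductase made little product. GC-MS, however, registers only the fatty alcohol present at harvest, and a good enzyme that was scarcely made would give the same result.

Several other explanations are reasonably covered. Sequence verification and three transformants make a faulty clone unlikely, the empty cassette reveals native background, and whole-culture extraction with an internal standard addresses secretion and recovery. Long-chain alcohols should evaporate little, while buffering and aeration favour ethanol use.

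Expression is less secure. The promoter's ranking comes from a reporter in ethanol-grown cultures, whereas these cells will build much of their biomass on glucose, with ADH2 repressed. They must then make the reductase during and after the diauxic shift, when protein synthesis slows sharply. Fermenting 20 g/L glucose supplies at most about 10 g/L ethanol, which is neither replenished nor certain to last until harvest. Derepression is expected, but it need not bring a single-copy product to the level reached over generations of growth on ethanol. Nor does reporter abundance establish how well a plant reductase accumulates.

Could the controls expose this? All three transformants would share the shortfall, and the empty cassette says nothing about it. A high titre would therefore be informative, but a low one could eliminate an enzyme that would perform well in a fed bioreactor.

As designed, the trial cannot support exclusion. I recommend running it with reductase protein measured at about 24 and 48 hours, for example by targeted proteomics calibrated to show its share of cell protein. Exclude the candidate for this host only if titres are low despite abundant enzyme. If the protein is scarce, its performance under strong expression remains untested.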